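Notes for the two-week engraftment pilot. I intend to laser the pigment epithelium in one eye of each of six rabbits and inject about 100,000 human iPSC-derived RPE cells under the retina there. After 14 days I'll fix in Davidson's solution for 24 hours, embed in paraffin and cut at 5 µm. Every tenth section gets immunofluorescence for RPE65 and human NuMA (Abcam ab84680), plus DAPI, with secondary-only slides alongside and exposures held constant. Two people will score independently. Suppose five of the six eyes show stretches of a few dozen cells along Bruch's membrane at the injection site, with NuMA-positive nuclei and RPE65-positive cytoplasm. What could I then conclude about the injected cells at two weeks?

Rabbit RPE also makes RPE65, so identifying the graft rests on NuMA. Could the antibody be marking host nuclei? Secondary-only slides don't test that, but every section contains thousands of rabbit nuclei in the retina, choroid and neighbouring RPE, including tissue in and beside the lasered area, all stained identically. Recognition of rabbit NuMA would label those widely. Laser debris tends to give granular fluorescence in several channels, which looks quite different from a signal confined to DAPI-stained nuclei. Neither readily explains discrete runs of positive nuclei inside RPE65-positive cells exactly where I injected, in five separate eyes.

Sections 50 µm apart are close enough to find patches this size, although a few cells could be missed in the sixth eye.

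I could conclude that some of the injected human cells survived for two weeks in five of six eyes, settled in patches along Bruch's membrane and expressed the RPE marker RPE65. That is the short-term engraftment this pilot is meant to detect.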